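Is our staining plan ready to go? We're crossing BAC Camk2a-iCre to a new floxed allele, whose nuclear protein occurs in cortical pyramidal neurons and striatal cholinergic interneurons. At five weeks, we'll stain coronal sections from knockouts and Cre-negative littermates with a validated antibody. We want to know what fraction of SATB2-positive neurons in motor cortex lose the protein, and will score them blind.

Your gene is also expressed in a rare population outside the driver's advertised range, and such cells can undergo permanent deletion without anyone noticing. Indeed, this line recombines in about 80% of striatal cholinergic interneurons, so positive striatal nuclei may drop by 80–90% while the cells remain.

That misleads when the measurement includes those cells, or when a phenotype is assigned to one site of deletion. You are asking only whether identified cortical neurons still contain their own nuclear protein. Recombination in a striatal cell cannot remove or restore a cortical cell's allele. Go ahead as written, staining both genotypes together and comparing the protein-positive fraction of SATB2-positive nuclei in matched fields.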